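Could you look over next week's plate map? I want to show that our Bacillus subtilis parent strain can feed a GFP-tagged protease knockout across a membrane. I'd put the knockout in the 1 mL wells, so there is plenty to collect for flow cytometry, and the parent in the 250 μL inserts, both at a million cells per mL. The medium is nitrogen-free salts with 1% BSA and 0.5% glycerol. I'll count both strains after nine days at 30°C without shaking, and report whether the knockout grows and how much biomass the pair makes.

Swap the compartments before you do anything else. With your present map, expect both strains to stay flat through day nine, which would make the parent look unable to feed the knockout.

1. Confirm what growth depends on. BSA is your only nitrogen source, so every cell relies on the parent's proteases. Under those conditions, Bacillus non-producers reduce endpoint yield, and a large share can stall the culture. This is known for one background on albumin, so treat it as the thing to expect in yours.

2. Count across the membrane. Multiply density by volume, then divide knockout cells by all cells. You would have 1,000,000 knockouts and 250,000 parent cells, or 80% non-producers.

3. Load the parent in the well and the knockout in the insert at the same density. That brings the share to 20%, at which both should grow robustly on your schedule. You will have less knockout suspension, but it should contain far more cells.

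4. Test biomass separately, since successful rescue can still come with reduced yield. Hold the new layout and parent inoculum constant. Fill replicate inserts with sterile medium or with 1, 4 or 16 million knockouts per mL, giving 0, 20, 50 and 80%. Do this at 1% BSA and at a lower level, say 0.25%, with controls on 0.5% glutamic acid and 0.5% glycerol.

5. Count until each culture levels off, and keep any flat ones long after the parent-only wells have finished.

That series matters because labs get different results. In other species, some mixtures recover late or even surpass pure producers. It also isn't established whether stalled Bacillus has lost yield for good or is only delayed. Your curves will tell you whether yield suffers, without identifying the mechanism.

If the glutamic acid controls fail, investigate antagonism or the setup. If mixtures track the parent alone, keep your ratio. If they arrive late, harvest later, and if they remain low, use a higher proportion of parent cells.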